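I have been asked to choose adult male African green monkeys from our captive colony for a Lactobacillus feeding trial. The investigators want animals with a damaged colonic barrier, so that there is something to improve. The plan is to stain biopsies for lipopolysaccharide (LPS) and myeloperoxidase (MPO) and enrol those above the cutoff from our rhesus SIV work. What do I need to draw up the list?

First I need to know what is ordinary for these monkeys. Uninfected males, in one captive population anyway, stain as strongly as some chronically infected rhesus while keeping mostly continuous epithelium and almost clean axillary nodes. That cutoff could fill the trial with animals that have nothing to repair.

So my reference must be our own healthy, uninfected green monkeys. For them and each candidate, I will average percent positive lamina propria area for both markers across 9–12 random 200× fields.

That comparison would miss a leak they all share, and I also want a direct look at structure. I will trace claudin-3 in 3–4 stitched 100× composites and calculate the percentage of epithelial length left unstained. Where an axillary node is available, I will stain it and the colon for LPS-core and E. coli to look for spread.

I will weigh these together, and convincing breaks can count even with a clean node. I am dropping the rhesus cutoff and requesting our colony's reference blocks before naming any candidates.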